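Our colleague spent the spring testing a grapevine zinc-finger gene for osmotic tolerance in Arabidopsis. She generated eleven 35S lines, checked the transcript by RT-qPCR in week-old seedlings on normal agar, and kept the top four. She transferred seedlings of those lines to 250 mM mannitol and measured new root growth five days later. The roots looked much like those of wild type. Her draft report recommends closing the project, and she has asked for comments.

Keeping the strongest lines from normal agar is customary, but it assumes that their expression survives the move to mannitol. Stress can reduce promoter output or speed RNA decay, including in 35S constructs. Her result therefore fits either an ineffective gene or a useful one whose transcript faded during the test.

The essential revision is to select lines by their expression on mannitol. I recommend the following work.

1. Return to all eleven lines, plus wild type. Transfer seedlings at the original assay age to control agar and to 250 mM mannitol, and collect a minimum of three independent pools per group within the five-day growth period. An additional harvest at 24 hours would help compare plants before their development diverges.
2. Verify that the reference genes do not respond to mannitol, then express each sample as ΔCt, the transgene Ct less the mean reference Ct.
3. Obtain retention from 2^−(mannitol ΔCt − control ΔCt). A result around one means that expression held, and departures should be judged against differences among pools.
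4. Repeat the root assay with the lines having the lowest mannitol ΔCt, tabulating retention beside growth.

An isolated loss points to that line's insertion site and calls for a substitute. Losses in several independent lines point to the construct, and the report should then say "inconclusive."

Only in that event should she examine an unrelated reporter with an identical promoter and terminator. If it is unaffected, she should screen the grapevine transcript against stress-induced Arabidopsis microRNAs, whatever their known targets, and alter candidate sites synonymously. New lines, original lines and wild type should then be grown together on both media to see whether the transcript lasts and whether root growth and likely downstream genes track it.

This concern rests on sparse evidence from salt stress, and even successful recoding would not prove microRNA cleavage. If her lines keep their expression on mannitol, her negative finding stands for this assay.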